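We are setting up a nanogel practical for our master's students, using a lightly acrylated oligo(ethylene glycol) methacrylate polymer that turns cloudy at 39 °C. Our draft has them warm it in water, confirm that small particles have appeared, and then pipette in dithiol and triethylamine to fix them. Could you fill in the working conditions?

Have the students mix everything in tetrahydrofuran before any particles exist. Reagents supplied through water may never reach the buried acrylates, leaving small aggregates that vanish when chilled. Late addition is untested, but even premixing in water can fail.

Each pair should prepare 5 mL containing 2.5 mg of polymer, half a mole of dithiol per mole of acrylate, and catalytic amine. Working in a hood, they drip it straight away into an open flask holding 15 mL of briskly stirred deionized water at 70 °C. After two hours, they confirm by light scattering that the particles survive cooling.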